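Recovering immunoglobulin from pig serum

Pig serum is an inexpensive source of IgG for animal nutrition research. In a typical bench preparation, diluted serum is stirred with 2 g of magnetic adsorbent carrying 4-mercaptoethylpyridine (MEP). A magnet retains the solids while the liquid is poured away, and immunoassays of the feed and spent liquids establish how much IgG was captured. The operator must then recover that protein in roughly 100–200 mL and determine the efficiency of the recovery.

At low pH, MEP and antibody both carry positive charge and repel each other. This suggests using the standard column eluent, 50 mM acetate at pH 4, and acidifying further if necessary. In a dense slurry, however, acetate strength and particle concentration can matter more than a further fall in pH. Near 20 mg/mL, dilute acetate may release less than one fifth of the antibody, whereas a tenfold stronger buffer may release about three quarters. Better buffering and weaker binding in salt are both plausible contributors.

Binding and washing are performed in 50 mM Tris-HCl, pH 8, without added salt. Water rinses are avoided because they may strip antibody. The solids are then fully dispersed at 20 mg/mL, here in 100 mL, in 0.5 M acetate and mixed for ten minutes before separation. This eluent contains approximately 0.08 M sodium acetate and 0.42 M acetic acid, adjusted to pH 4.

Yield is gained at the expense of purity. The operator should therefore screen 0.05–1 M acetate at the intended slurry concentration and loading, selecting the weakest adequate buffer. Molar acetate can release contaminants as readily as antibody and give eluates that precipitate on thawing.

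Volume is chosen from f = 1/(1 + Kc), where f is fractional release and c is particle concentration. K must be fitted for each buffer, although 0.017 mL/mg is a starting estimate for 0.5 M acetate. At 60 mg/mL, about half the antibody would remain bound. Where yield outweighs dilution, two elutions at 20 mg/mL should recover roughly nine tenths.

Release equals eluted antibody divided by feed antibody less unbound and wash antibody. It requires an IgG-specific assay, supported by SDS-PAGE for albumin, since total protein also counts contaminants.

The evidence is narrow, deriving from rabbit antiserum on one non-porous material, and laboratories do not all agree. Readers should confirm the pattern with their own serum and adsorbent.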